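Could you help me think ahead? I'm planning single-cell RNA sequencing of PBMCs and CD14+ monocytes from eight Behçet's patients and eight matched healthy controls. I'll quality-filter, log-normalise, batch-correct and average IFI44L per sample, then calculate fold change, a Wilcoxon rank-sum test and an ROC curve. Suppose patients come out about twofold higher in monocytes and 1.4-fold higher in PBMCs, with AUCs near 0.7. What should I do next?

Averaging normalised expression per sample comes from bulk work on fairly uniform material, and it assumes that samples contain comparable cells. CD14+ monocytes roughly meet that condition, but PBMCs vary in composition, so a larger monocyte fraction could contribute to the 1.4-fold rise. It could not explain a rise within monocytes, and dilution of a monocyte signal by lymphocytes fits both figures.

Batch correction similarly assumes that batches contain equivalent biology. If each donor is treated as a batch, it can shrink real interferon differences, while processing patients separately from controls makes disease and batch inseparable. Mixing groups within runs and testing summed raw counts per donor, with run as a covariate, largely handles this.

A single interferon-high patient is another possibility, because IFI44L is strongly inducible. One value ninefold above the rest would double the group mean. However, an AUC of 0.7 means patients rank higher in about 45 of 64 pairs, and removing the highest patient still leaves about 37 of 56, or 0.66. One sample could therefore inflate the fold change, but would not reverse the direction of the ranks.

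The result would be a plausible lead for modestly higher monocyte IFI44L. The AUC and Wilcoxon test express the same evidence, here a two-sided p of about 0.2 and a rough AUC interval of 0.43 to 0.97, so neither a difference nor diagnostic value would be established. After checking donor-level counts and whether ISG15, MX1 and IFIT1 move together, the next step is RT-qPCR on purified monocytes from an independent cohort of roughly 35 to 40 per group, recording treatment, disease activity and recent infection. Any diagnostic claim would also need inflammatory disease controls.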